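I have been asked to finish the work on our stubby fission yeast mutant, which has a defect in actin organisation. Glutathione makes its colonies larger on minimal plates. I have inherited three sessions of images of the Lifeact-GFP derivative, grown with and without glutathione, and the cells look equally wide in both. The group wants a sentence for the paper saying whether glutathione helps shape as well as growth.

I can't write that sentence yet. Lifeact alters actin dynamics and can partly correct a mutant's shape, so both groups may have started with little left to rescue.

I need wild type and mutant, tagged and untagged, each with and without glutathione. I'll confirm growth rescue in the imaging cultures, stain with calcofluor and measure width at the septum. If the untreated mutant is slimmer when tagged, the reporter is suppressing the defect. For each biological replicate, rescue is untreated minus treated width. Masking is untagged rescue minus tagged rescue, which I'll report with a confidence interval. If the tag shifts baseline or response, I'll use untagged cells and phalloidin.

Breakdown could also hide an effect, so I'll delete a glutathione-degrading enzyme, test growth over twofold dilutions and reimage at an effective dose, including untreated double mutants. Needing more glutathione would suggest nutrition, while stronger rescue would suggest the intact molecule.

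The evidence for masking comes from one mutant. If our clearly defective untagged cells grow better but stay wide, Lifeact doesn't explain the negative result.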